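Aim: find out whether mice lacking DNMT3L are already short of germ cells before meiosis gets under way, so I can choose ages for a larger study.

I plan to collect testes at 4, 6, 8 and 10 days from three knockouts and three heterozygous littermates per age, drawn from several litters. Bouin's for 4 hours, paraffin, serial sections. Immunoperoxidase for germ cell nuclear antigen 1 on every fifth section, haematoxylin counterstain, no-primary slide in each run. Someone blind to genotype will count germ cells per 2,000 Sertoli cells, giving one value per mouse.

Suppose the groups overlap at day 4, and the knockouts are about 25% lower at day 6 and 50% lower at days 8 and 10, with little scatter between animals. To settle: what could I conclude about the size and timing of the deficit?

Let's start with our baseline. Could heterozygotes be short of germ cells themselves? They would need a substantial loss to distort the picture, and males with one working Dnmt3l copy are fertile with essentially normal testes. Any small shortfall would make us understate the deficit, so it couldn't create the gap.

Next, our denominator. Sertoli cells are still dividing at these ages, but we compare age-matched littermates. To halve the ratio without a germ cell deficit, knockouts would need twice as many Sertoli cells, which is implausible for a gene acting chiefly in the germline.

Then we line up the ages with meiosis, which begins around days 8 to 10. The later counts could partly reflect missing or delayed early spermatocytes, but day 6 comes before those appear, and the gap doesn't widen between days 8 and 10.

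So we can conclude that knockouts are already short of germ cells before meiosis. Relative to heterozygotes, and per Sertoli cell, the deficit becomes detectable between days 4 and 6, is about a quarter at day 6, and reaches about half by day 8. Overlap at day 4 doesn't exclude a small earlier deficit, and counts can't separate death from slower proliferation. For the larger study, we'd take days 4, 6 and 8, adding day 5 to refine the onset.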